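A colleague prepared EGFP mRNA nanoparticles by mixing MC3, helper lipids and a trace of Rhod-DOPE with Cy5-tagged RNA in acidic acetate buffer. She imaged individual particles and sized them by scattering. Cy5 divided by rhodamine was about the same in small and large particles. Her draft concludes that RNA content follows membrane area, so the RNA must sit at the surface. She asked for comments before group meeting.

The flat ratio does not establish surface binding, because premixed Rhod-DOPE tends to follow particle volume. Its negative charge probably carries it inside with cationic MC3 during acidic mixing, just as happens to RNA. Two volume signals give a constant ratio. She should fit log intensity against log scattering radius for each channel, looking for slopes near 3 for volume or 2 for area. This matters because the evidence covers few formulations and the mechanism is untested. To measure RNA per area, she should use a labelled PEG-lipid.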